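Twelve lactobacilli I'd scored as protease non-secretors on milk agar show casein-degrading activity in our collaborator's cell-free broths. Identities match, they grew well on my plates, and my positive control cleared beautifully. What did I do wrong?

Probably nothing, beyond reading no halo as no secretion without a broth test. Milk agar is insensitive for lactobacilli, whose main caseinases are usually wall-anchored and can be shed into broth. Peptide-rich media can also repress them, and acid precipitates casein, obscuring clearing. A strong control can overcome all of that.

Grow a few in your collaborator's medium and yours, then test filtered supernatants and washed cells on azocasein at pH 6.5 and 37 °C, with boiled and uninoculated blanks. Include about 10 mM calcium in the washes, since calcium-free buffer releases the enzyme.

Activity only in their medium suggests repression, mostly on cells suggests anchoring, and in both supernatants implicates the plate. Before claiming secretion, check supernatant LDH for lysis and confirm that the broth holds more than a trace of the culture's total activity. Meanwhile record the twelve as "no clearing on milk agar", and retest any other plate negatives in broth.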